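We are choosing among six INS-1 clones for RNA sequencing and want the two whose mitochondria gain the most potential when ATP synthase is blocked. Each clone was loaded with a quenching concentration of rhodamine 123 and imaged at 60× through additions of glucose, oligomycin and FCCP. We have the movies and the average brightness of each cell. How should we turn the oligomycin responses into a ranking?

Write cell brightness as F = M + C, mitochondrial plus cytosolic light. Hyperpolarization lowers C, but ΔF = ΔC only if M stays constant. Oligomycin can dim M without changing potential. With M at least 10C, dimming by 5% subtracts at least 0.5C, so ranking F could simply rank dimming.

Therefore, follow C through nuclear regions that mitochondria never enter, dividing unfiltered, background-subtracted intensity by baseline. Follow M in spatially high-pass filtered images. Reject drops that leave the nucleus flat. Confirm rankings with calibrated, nonquenching TMRM, because nuclear responses also depend on mitochondrial content and starting potential.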